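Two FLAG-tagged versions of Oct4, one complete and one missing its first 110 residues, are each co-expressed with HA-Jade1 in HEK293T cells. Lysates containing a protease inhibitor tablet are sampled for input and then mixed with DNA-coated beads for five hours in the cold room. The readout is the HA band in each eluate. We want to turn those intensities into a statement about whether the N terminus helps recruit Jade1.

The usual approach divides bound Jade1 by input Oct4, which assumes that both constructs last through binding. A truncation can be selectively degraded in cold lysate, since ordinary tablets inhibit the proteasome poorly.

Below saturation, background-corrected recovery is roughly R = k × B × s × P. Here B is starting Oct4, s is its surviving fraction, P is available Jade1, and k is recruitment efficiency. Dividing by both inputs leaves k × s, so degradation passes for weak binding.

To isolate k, bring s near one. Add fresh MG-132 at 20 µg/mL to every lysate and binding buffer, alongside the tablet. Evidence for this dose is thin, so pilot it against DMSO. Blot whole reactions, beads included, and calculate s = final signal / starting signal for both constructs and Jade1. If loss persists, shorten the incubation.

P may vary with the construct, so calculate bound/input Jade1, subtract the Jade1-only ratio, and compare at similar Oct4 recovery. Finally, k depends on the DNA, so use the dimer-binding MORE element, which favors Jade1 recruitment.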